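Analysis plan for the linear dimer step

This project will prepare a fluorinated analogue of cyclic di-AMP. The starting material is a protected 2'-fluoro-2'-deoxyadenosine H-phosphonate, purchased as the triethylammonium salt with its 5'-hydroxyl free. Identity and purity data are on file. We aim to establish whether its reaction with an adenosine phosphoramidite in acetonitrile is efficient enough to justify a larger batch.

Coupling will be judged after acid and pyridine treatment, because untreated salt may stay undissolved whichever activator is chosen. Each millimole will be stirred for 10 minutes with 12 mL dichloromethane, 10 mmol water and 12 mL of 6% dichloroacetic acid in dichloromethane. After receiving 18 mmol pyridine, the mixture will be concentrated and co-evaporated three times with anhydrous acetonitrile. The unwashed residue, once dissolved, will receive 1.3 equivalents of amidite without activator. Since the benefit is unestablished for this substrate, we will record solubility and check for phosphite near 140 ppm by phosphorus NMR before oxidation.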